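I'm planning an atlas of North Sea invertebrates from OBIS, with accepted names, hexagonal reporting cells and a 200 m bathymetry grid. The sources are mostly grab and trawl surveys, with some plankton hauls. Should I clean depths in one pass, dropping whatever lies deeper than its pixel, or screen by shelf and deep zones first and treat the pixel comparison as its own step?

Consider where your good records sit relative to the cutoff. When valid observations lie right on a pass-or-fail boundary, slight errors on either side of the comparison can fail them.

Grabs and trawls work at the seabed, and a pixel only approximates that seabed. This is probably why the one-pass rule can remove about half of the records with a depth, largely on the shelf, leaving survivors that are only about 5% benthic. Your atlas could show gaps in well-sampled ground.

Take the second route. First exclude records reported deeper than 500 m but positioned on the shallow side of that contour, which may cost only about 0.3%. Then calculate sampling depth minus seafloor depth, both positive downward, and choose a tolerance from the reported depth accuracy. Flag records that fall below the seabed by more than that, withholding them from habitat assignment but keeping them on file. Results differ between labs, so measure the loss on a random sample first, and report the two checks as separate counts.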